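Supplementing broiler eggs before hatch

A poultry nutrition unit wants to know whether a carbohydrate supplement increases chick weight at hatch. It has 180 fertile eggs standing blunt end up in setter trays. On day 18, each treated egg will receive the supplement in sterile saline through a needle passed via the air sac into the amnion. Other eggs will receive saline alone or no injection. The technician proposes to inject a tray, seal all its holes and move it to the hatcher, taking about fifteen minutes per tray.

Standing eggs upright after injection is a concern when DMSO is placed in the air sac at around day 4. A wait of a few minutes has been reported to increase deaths, probably because the tiny embryo floats directly under the concentrated solvent. Such eggs are sealed and laid down individually, although the evidence is practical experience alone.

Here, nearly developed chicks receive a saline solution into the amnion. No solvent pools above an exposed embryo, and blunt end up is the normal position for these eggs until transfer. The technician can work by the tray as proposed.

1. Candle the eggs and remove any that are infertile, cracked or dead, so that earlier losses are not attributed to treatment.
2. Weigh and label the remainder. Randomise them within weight classes, because egg weight strongly influences chick weight, and include every treatment on each tray.
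3. Warm the sterile solutions to incubation temperature. Use the same volume for supplement and saline controls.
4. Disinfect the blunt ends and make a small hole in each egg to be injected.
5. Inject into the amnion, using a needle depth checked beforehand with dye in a few spare eggs of the same age.
6. Seal the holes when the tray is finished. Keep uninjected eggs on the bench for the same period, so that all groups cool equally.
7. Transfer the eggs to labelled hatching baskets, with several baskets per treatment distributed through the hatcher.
8. Count the hatched chicks and weigh them at a consistent time after hatching.

Compare supplemented chicks with saline controls, allowing for initial egg weight and basket. Report hatchability alongside weight, since the loss of small chicks could raise the average. Comparing saline with uninjected eggs shows whether the injection itself has a cost.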